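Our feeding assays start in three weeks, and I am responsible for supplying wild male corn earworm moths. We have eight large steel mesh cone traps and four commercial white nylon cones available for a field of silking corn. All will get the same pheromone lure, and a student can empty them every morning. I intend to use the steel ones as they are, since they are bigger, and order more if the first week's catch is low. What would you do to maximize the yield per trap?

A poor first week could convince you that moths are scarce or that you need more traps, when the steel cones may simply be hard to see. Males seem to use brightness against foliage along with pheromone, and bare wire can take less than half the catch of white nylon. The most useful change is to make your steel traps white.

1. Fit each steel cone with a removable mesh collector. On four traps, cover the outside of both parts with white cheesecloth. Yellow also works, but avoid green, gray and black. Leave the other four bare for now.
2. Tie the two coverings on independently so you can remove the collector. Keep the mouth and funnel unobstructed, and match the weave and layer count across traps.
3. Suspend each lure in the middle of the mouth, and keep the trap clear of leaves. A mouth height of 1 to 1.5 meters is conventional, though not a proven optimum.
4. Renew any cloth that darkens. To choose among fabrics, photograph them together in the same light and favor the brightest in grayscale, which is only a rough guide to moth vision.
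5. Lay out four blocks, each with a wrapped, a bare and a nylon trap. Move the traps nightly until each has occupied every position in its block, and preferably repeat the cycle.
6. Calculate each trap's share as its catch divided by that night's block total, skipping totals of zero. Compare shares, actual counts and the number of males still alive.

Wrapping may add about half again to your catch or multiply it several times. Nobody knows why it varies, so budget for the low end. Wrapped steel might also beat nylon, but support for that is thin, and your blocks will help you decide. A trap standing alone may show a different gain, and any spray threshold based on bare traps will need recalibrating.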